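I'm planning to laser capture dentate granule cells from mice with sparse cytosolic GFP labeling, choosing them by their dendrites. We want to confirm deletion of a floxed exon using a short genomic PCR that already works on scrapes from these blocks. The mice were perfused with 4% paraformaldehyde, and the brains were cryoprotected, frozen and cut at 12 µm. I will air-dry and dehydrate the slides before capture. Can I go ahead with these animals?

Yes, use them as planned. Soluble GFP disappears when unfixed frozen sections thaw and air-dry, apparently escaping through damaged membranes. Such tissue calls for a transmembrane fusion like ChR2-YFP to show dendrites, or a trial of fresh embedding, frozen handling and rapid dehydration if somata suffice. Your brains were fixed before freezing, so the GFP is already crosslinked in place and you need no new reporter. Set your exposure on the first dehydrated slide, capture cells with clear dendrites, and run your PCR alongside unlabeled neighbors and a blank.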